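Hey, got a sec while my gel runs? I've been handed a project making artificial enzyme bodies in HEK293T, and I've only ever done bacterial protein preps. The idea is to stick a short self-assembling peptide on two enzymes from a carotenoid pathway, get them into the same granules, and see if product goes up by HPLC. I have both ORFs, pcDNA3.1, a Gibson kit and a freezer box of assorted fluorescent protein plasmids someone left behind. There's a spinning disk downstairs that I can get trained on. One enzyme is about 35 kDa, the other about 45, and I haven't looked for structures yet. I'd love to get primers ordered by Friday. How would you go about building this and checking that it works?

I'd build fluorescent versions first to establish co-assembly, then measure product with matched constructs. Before ordering, check that your substrate exists in HEK293T. Mammalian cells make FPP and some GGPP but no carotenoids, so a downstream pair needs upstream enzymes or fed substrate.

Look up both enzymes in UniProt and AlphaFold today. Tag an exposed terminus away from the active site, remove any plastid transit peptide, and note membrane segments or oligomerization, since either can change assembly. Choose a peptide already shown to assemble in mammalian cells. A β-sheet tag such as Y15 can assemble poorly at the extreme C-terminus, so put it at the N-terminus or follow it with an HA epitope. This may vary with cargo, so check each fusion.

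For the build:

- Make each enzyme with and without peptide, using mEGFP on one and mCherry or mScarlet on the other. Sequence the inherited plasmids, because dimerizing fluorescent proteins can cause clustering.
- Separate domains with flexible linkers of 10 to 15 residues, and include a Kozak sequence and just one stop codon, at the end.
- Use Gibson overlaps of 20 to 30 bases. A short peptide fits on primers, but a synthetic fragment is easier if it's repetitive.

For testing:

- Transfect at about 70% confluence, using 500 ng total DNA per well of a poly-D-lysine-coated, glass-bottom 24-well plate. Image at 24 and 48 hours, including single-color controls. You want shared spots with the peptide and none without.
- Monomeric enzymes with a β-sheet tag may form clusters too small to see. If they look diffuse, co-express a tagged tetramer such as Azami-Green to cross-link them into granules, checking each enzyme's recruitment in red.
- For HPLC, start with one 10 cm dish per condition, harvested at 48 to 72 hours. Compare both enzymes tagged, neither tagged, each tagged singly, and empty vector across three transfections.
- Extract in dim light with BHT and an internal standard, since carotenoids degrade readily. Run a C30 column against an authentic standard, reading near 450 nm for colored products or 286 nm for phytoene.
- Normalize to enzyme levels by blotting whole-cell SDS lysate, because granules can pellet during clearing.

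Run the peptide-free pair through HPLC first, since you need a detectable baseline. If tagging kills activity, swap termini (keeping HA after a C-terminal β-sheet tag) or recruit the enzymes to a separate scaffold. Book microscope and tissue culture training now.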